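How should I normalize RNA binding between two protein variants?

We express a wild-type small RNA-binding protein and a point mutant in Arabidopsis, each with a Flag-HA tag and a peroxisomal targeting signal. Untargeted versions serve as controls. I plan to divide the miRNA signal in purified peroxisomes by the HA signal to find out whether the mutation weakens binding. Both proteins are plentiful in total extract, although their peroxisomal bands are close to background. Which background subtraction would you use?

Best answer: No subtraction will make that ratio a measure of binding. HA-tagged proteins can bring RNA into peroxisomes efficiently yet leave hardly any detectable protein there. The RNA can stay enclosed after its carrier lets go, so you would be dividing accumulated cargo by whatever protein happens to remain. An antibody against the protein itself may be just as weak. Degradation or export could explain this, but neither is established, and few fusions have been examined.

First establish delivery for each variant. Purify its targeted and untargeted lines side by side, in biological replicates, and look for the miRNA in peroxisomes only when the signal is present. Verify that the miRNA is in both total extracts and that recovery of a marker such as hydroxypyruvate reductase is comparable. To see the fusion, run a loading series on a separate blot, going above the marker's load, and state the amounts.

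If the mutant shows neither cargo nor protein, you cannot distinguish failed binding from failed import. For affinity, use a direct binding titration.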